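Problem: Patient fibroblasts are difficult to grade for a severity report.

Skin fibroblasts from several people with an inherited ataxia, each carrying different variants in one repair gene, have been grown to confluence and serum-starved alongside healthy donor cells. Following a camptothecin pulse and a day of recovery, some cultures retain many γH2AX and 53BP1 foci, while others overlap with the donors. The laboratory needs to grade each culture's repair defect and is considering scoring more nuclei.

Likely difficulty: The donor-like cultures may have repaired their DNA, or they may have lost the signal while keeping the breaks. More nuclei cannot separate these possibilities. Nor can agreement between the stains, which depend on a shared pathway. An apparently mild culture could hold the most damage.

Remedy: Measure breaks physically in every culture, particularly those that look normal.

1. Set up neutral comets for all patients and donors. Include cells lacking the enzyme if possible, because an inactive protein may impede backup repair and cannot be assumed to behave like a null.
2. Try 25 µM camptothecin for one hour, and adjust until tails are distinct but unsaturated.
3. Harvest before treatment, at washout and after 24 serum-free hours, with matching vehicle samples. Stain for foci at the same dose and times, adding earlier points for kinetics.
4. Embed and lyse the cells. Run the slides in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3, for one hour at 0.5 V/cm. Keep apoptotic-looking comets in a separate count.
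5. Subtract vehicle from treated mean tail moment to obtain E(t) in at least three independent experiments. Grade on E(24), give E(24)/E(0) as the fraction left, and assign equal grades to cultures you cannot distinguish.
6. Where assays conflict, fuse recovered fibroblasts with mitotic cells at about five to one in 50% polyethylene glycol. After one hour at 37 °C with demecolcine, spread, stain with Giemsa and count fragments above untreated levels.

Reading the result: If tails and fragments remain after foci have gone, report unrepaired breaks that staining missed. If foci track the physical results, they remain usable for that genotype. A negative comet cannot rule out slight damage.

Limits: Reversed rankings have little published support across cell types, and no conversion factor exists. Patients also differ in genetic background, so test corrected cells before attributing a grade to one variant.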